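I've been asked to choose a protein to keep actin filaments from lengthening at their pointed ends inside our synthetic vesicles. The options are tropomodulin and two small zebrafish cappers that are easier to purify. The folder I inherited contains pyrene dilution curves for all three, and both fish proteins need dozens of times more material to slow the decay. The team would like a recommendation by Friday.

Dilution curves report how well a protein retains subunits, which is a separate activity from keeping new ones out. Our vesicles need the second. It can appear at concentrations around two orders of magnitude lower, so choosing from this folder might mean discarding our best blocker.

I'll make seeds from 0.8 µM F-actin and 8 nM capping protein, incubate them with each of the three proteins, and start growth with 2 µM monomers, 8% labeled. The doses matter most. I'll begin near 1 nM and climb into the micromolar range, because starting where the old curves bend could give me nothing but a plateau.

Dividing initial slopes by the seeds-and-actin control gives r, which I'll fit against concentration c as r = 1 − A·c/(K + c). I want a low midpoint K and a high maximal inhibition A.

I can't simply rescale the old numbers, since this behavior rests on one family in vitro and ours may really be feeble. I'll list both rankings, as the dilution data still matter if we later need to prevent shrinkage.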